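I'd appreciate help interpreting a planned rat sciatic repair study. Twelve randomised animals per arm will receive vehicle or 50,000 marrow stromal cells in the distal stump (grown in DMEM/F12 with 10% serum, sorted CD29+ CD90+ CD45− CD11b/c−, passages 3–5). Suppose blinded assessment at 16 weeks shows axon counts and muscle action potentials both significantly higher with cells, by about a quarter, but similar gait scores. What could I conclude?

Randomisation, a vehicle control and blinded assessment let you attribute a difference to the cell treatment. The two positive measures also support each other. Higher axon counts alone could reflect sprouts that never reach a target, but larger muscle action potentials suggest that more muscle has been reinnervated.

Could the cells drift enough between passages 3 and 5 that the rats effectively receive different treatments? That would require a substantial change in potency over a handful of population doublings, and this is a narrow, conventional early window for sorted stromal cells. Any modest variation would mainly add scatter within the treated arm. It could not create an advantage over vehicle, so it leaves your interpretation intact.

Similar gait scores are quite compatible with the other findings. Walking depends on axons reaching the correct muscles, and misdirection after sciatic repair limits recovery even when more fibres regenerate. Gait scores are also fairly noisy, so twelve rats per arm could miss a small benefit. The confidence interval on that difference will tell you how large a gain remains plausible.

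You could conclude that the cells improved histological and electrophysiological measures of nerve regeneration by about a quarter at 16 weeks, without a detectable improvement in walking.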